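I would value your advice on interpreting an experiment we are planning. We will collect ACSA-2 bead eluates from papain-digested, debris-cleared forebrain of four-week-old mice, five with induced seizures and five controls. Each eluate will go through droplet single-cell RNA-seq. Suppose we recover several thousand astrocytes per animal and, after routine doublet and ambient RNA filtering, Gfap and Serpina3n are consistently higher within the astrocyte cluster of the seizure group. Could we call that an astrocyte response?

Yes, provided the difference holds when animals are treated as the replicates.

There is a reason to hesitate when this preparation is sequenced in bulk. ACSA-2 selection from young, myelinating mouse forebrain can bring along cells positive for the oligodendroglial marker O4, perhaps a third of the eluate on limited evidence. Pooling their RNA with astrocyte RNA lets a change in cell proportions pose as a change in expression. For bulk work, I would stain each group's eluate and add anti-O4 bead depletion if those cells were common or unevenly distributed.

You are sequencing cells individually, however. Any oligodendroglia will be identified by their own profiles and left out of the astrocyte comparison. They use up some sequencing capacity, but several thousand astrocytes per mouse is ample for this question. Depleting would add a sort and might cost you astrocytes.

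Keep ACSA-2 selection alone. Sum the astrocyte counts for each mouse, compare the two groups of five, and, if the increase holds, report higher Gfap and Serpina3n expression in astrocytes after seizures.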